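A virus that fares badly in already infected mosquito cells can seem to have been specifically shut out. Yet in cells lacking the antiviral defence called RNA interference, a normally benign resident virus can become destructive. The newcomer probably fails because its hosts are dying. Any treatment that harms an assay's cells can pass for a selective inhibitor.

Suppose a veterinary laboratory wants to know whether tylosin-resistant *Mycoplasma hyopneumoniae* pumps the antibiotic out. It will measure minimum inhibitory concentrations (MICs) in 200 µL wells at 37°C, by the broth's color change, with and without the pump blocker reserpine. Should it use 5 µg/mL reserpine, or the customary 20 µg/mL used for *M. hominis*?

Reserpine is the resident virus of this experiment, and the bacteria are its hosts. They must grow and make acid to change the color, so holding them back can lower the apparent MIC and suggest pumping where none exists.

Choose 5 µg/mL. Despite its use in a relative, 20 µg/mL inhibits this species by itself. The lower dose spares growth and can still cut some macrolide MICs several hundredfold, though the evidence covers just one lineage. Give every isolate reserpine-only and solvent-only wells, and reduce the dose further unless they turn together.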